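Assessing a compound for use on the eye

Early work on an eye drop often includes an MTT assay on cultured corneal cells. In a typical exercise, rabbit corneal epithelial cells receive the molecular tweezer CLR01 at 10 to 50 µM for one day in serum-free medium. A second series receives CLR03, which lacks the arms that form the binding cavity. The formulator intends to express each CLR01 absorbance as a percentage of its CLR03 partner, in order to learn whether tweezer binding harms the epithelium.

Plot CLR03 against vehicle before using it as anyone's baseline. Removing a molecule's binding arms does not necessarily make it gentler. In human fibroblasts kept for a day without serum, CLR03 can lower the MTT signal once it exceeds 16.7 µM, yet CLR01 leaves it essentially intact at 50 µM. Support for this comes from one cell type, so corneal cells need their own curves.

Obtain those curves at the intended seeding density and exposure, sampling closely from 15 to 50 µM. Count nuclei as well, since MTT reflects metabolism. Decide beforehand what counts as tolerated, for example 90% of vehicle, and assign the two compounds separate upper limits.

Use equal-concentration pairs to ask about binding only where the analogue leaves cells healthy. At higher concentrations, report 100 × CLR01 absorbance / vehicle absorbance, after subtracting blanks, and draw no conclusion about the cavity.

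The planned calculation could give false reassurance. If both compounds happened to lower absorbance by a fifth, their ratio would be 100%, and a harmful dose would appear safe.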